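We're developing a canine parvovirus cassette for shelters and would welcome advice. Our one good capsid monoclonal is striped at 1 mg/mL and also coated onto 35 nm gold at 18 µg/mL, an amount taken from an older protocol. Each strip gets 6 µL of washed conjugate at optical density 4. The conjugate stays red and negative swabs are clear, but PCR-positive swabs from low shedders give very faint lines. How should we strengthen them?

Your most useful experiment is to vary coating and conjugate amount together, downward as well as upward. The detector binds capsids throughout the run, while the test line has only moments to catch the same epitope. Raising either setting can thus cost signal, even with washed, stable gold and a repetitive capsid. Low shedders should be most vulnerable.

1. Add graded amounts of antibody to gold at optical density (OD) 1, then challenge with salt. The least that holds A540/A620 near its unaggregated value, about 3, is your minimum stabilizing loading.
2. Make conjugates at 0.5, 1, 1.5 and 2 times that amount, adding levels if necessary to bracket your current coating. Block, wash and take spectra, since sparsely coated gold may clump.
3. Test every conjugate at OD 0.5, 1, 2, 4, 6 and 8, keeping your 6 µL. Nominal antibody per strip is loading × OD × volume. If you coated at OD 1, you now use 18 × 4 × 0.006, or about 0.43 µg.
4. Run negatives and positives at least twice each, including a weak positive in fecal extract. Chart line intensity and background against both settings. Fading with more detector suggests covered epitopes. Strengthening upon sample dilution points instead to antigen excess or matrix interference.
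5. Take the strongest stable condition with clear negatives, and widen the grid if it sits at an edge.
6. If you need more, try extra capture antibody or another running buffer. A partner against a distinct epitope is preferable if you can obtain one, though it also needs titrating.
7. Compare detection limits for the present and revised cassettes on replicated serial dilutions.

You might end up near OD 0.5, or keep gaining until background caps you at 4–6. Labs report different behavior and the evidence for the mechanism is thin, so let your own swabs decide.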